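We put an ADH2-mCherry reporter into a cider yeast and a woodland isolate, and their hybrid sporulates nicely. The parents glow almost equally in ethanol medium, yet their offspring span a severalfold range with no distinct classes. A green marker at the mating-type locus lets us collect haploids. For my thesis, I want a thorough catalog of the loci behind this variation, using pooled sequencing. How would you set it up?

The standard design is to cross once and select hard, but it undercounts loci because linked alleles with opposite effects are inherited together and mask each other. Your similar parents could harbor many such pairs.

Give them three meioses before any mCherry selection. Sporulate the hybrid, then twice isolate spores, mate them randomly in a large pool, and sporulate again. In theory, this about doubles the signal from a tight, balanced pair.

Next, use your green marker to collect over a million haploids of one mating type. Take roughly 100,000 each from the top and bottom 5% of size-adjusted mCherry. Two more same-direction sorts, each after 20 hours of growth, strengthen weak peaks, but sacrifice them before a meiosis.

Sequence both tails and controls from either side of an mCherry-blind sort. From observed and expected allele counts, calculate G = 2Σ O ln(O/E), signed by the frequency difference. Smooth with a 40 kb tricube window and threshold the extremes using the ratio of control to experimental peaks.

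Not every lab sees a gain, so test an independent replicate's overlap against permuted peak locations.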